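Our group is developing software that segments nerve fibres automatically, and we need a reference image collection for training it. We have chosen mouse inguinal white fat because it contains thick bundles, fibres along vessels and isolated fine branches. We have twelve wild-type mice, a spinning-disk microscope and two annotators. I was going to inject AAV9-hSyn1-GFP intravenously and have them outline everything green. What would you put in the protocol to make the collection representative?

Your annotators can outline only what the vector reveals, so change the promoter to EF1α. Given through the bloodstream, AAV9-hSyn1 tends to mark a handful of fibres in this depot while leaving out those with tyrosine hydroxylase (TH) or CGRP. This happens even though synapsin is widespread in these nerves, and antibody amplification of GFP does not bring them back. Your software could score beautifully on a collection that omits the main fibre types. CAG would include them, but with heavier adipocyte labelling than EF1α.

I would organise the work in this order.

1. Begin with a few animals. Give each 1e12 vector genomes of AAV9-EF1α-GFP by the retro-orbital route, and reserve a saline-injected mouse to show the tissue's own fluorescence.
2. Four weeks later, prepare whole mounts with antibodies against GFP, TH and CGRP.
3. Have the annotators outline the TH and CGRP channels first, then calculate what share of each is also green. Keep separate figures for your three kinds of structure.
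4. Commit the remaining mice only if both types are represented. Otherwise, reconsider the promoter or try a capsid such as PHP.S. Accept some glowing cells in exchange for better coverage.
5. For the final annotations, use the counterstains to confirm fibres, and flag stretches that overlap labelled cells as unmeasurable. Name the classes by marker, because TH also occurs in some sensory axons.
6. If you later want a sensory-only collection, use a Cre-dependent version with the same promoter in Nav1.8-Cre mice. Expect incomplete labelling, include Cre-negative littermates, and look for leak in adipocytes.

This advice rests on thin evidence, and not every lab sees the same pattern, so let your own overlap figures decide. Publish them with the images, record each animal's sex, and avoid presenting reporter-based fibre widths as ground truth without separate validation.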